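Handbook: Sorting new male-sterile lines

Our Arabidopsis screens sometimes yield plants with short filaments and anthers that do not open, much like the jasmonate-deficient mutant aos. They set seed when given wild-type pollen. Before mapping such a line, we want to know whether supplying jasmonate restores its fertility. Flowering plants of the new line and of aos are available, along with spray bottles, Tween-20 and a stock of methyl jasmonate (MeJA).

Most people would spray the buds and count siliques, and that is the right choice here.

1. Check the compound. Failed sprays mislead with polar, nonvolatile conjugates, which may not reach anthers in closed buds. Even the active hormone jasmonoyl-isoleucine essentially fails as a spray, and free jasmonic acid works poorly. Our stock is MeJA, which rescues reliably, so no special delivery work is needed.
2. Spray at least six plants of each genotype daily for two weeks with 440 µM MeJA in 0.1% Tween-20. Repeated treatment catches successive buds while they are responsive.
3. Give matching plants vehicle alone to reveal background seed set. House them separately, because MeJA travels as a vapor.
4. Record responding plants and siliques per plant. Discount isolated siliques that do not recur, since stray pollen can produce them.
5. Read the outcome as usual. Rescue of the new line suggests a shortage of jasmonate. If only aos recovers, look for a defect in jasmonate activation, signaling or another process. If aos stays sterile, troubleshoot the experiment.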